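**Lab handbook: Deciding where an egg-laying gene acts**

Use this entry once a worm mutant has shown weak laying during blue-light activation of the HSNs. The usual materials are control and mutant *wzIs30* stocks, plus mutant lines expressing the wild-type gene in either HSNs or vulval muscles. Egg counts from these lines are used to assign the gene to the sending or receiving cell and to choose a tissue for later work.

1. **Test every line with one copy of *wzIs30*.** Two copies disrupt HSN development in some animals, and backgrounds may differ in susceptibility. In homozygous stocks, apparent rescue could reflect less damage, while failed rescue could reflect more.
2. **Mate *wzIs30*-homozygous males to otherwise identical hermaphrodites lacking it.** Keep *lite-1(ce314)* and *lin-15(n765ts)* throughout so that backgrounds match. Cross afresh each time, because selfing regenerates homozygotes.
3. **Pick YFP-positive late L4 daughters.** Paternal YFP proves that they are cross progeny. Follow rescue constructs with another color.
4. **Give retinal for 24 hours, then count eggs during 60 seconds of blue light.** Use about 20 animals per group, with no-retinal controls to reveal laying unrelated to channel activation. Retain bloated animals, since retention may be the phenotype.
5. **Inspect HSN cell bodies, processes and vulval synapses in every line.** Evidence for the damage is only qualitative, and a rescue construct might itself affect development.
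6. **Assign a site of signaling only when anatomy is normal across the comparison.** Otherwise, restored laying may reflect restored wiring.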